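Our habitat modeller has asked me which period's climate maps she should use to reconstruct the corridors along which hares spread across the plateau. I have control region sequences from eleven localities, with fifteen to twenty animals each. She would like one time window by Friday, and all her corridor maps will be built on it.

Her maps depend on my date, so I must first establish whether there is only one event to date. A passing spatial expansion fit can't settle that. With two nonzero mismatch peaks, τ tends to follow the dominant one, and I could hand her the wrong glacial period.

I'll lay each locality's fitted curve over its observed one, then pool localities without major barriers between them and see whether the pooled peaks repeat locally. One consistent, well-fitted peak means she gets a window from τ and its bootstrap interval.

If two repeat, or τ splits into groups, an average could select an irrelevant climate. I'll simulate single and successive spatial expansions with our sample sizes, 1,000 times each, and compare means, 95% envelopes and individual runs with our curves.

Each supported peak gets its own window from years = mode × generation time/(2 × rate per site per generation × length). I'll carry through rate uncertainty, since a tenfold slower clock makes everything tenfold older. Two windows would remain tentative until haplotype geography and nuclear data help exclude old lineage divergence.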